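A spin through a sucrose cushion is the detail I keep from today's reading. It separates HIV particles from loose Gag, their structural protein. With a drug that blocks assembly, total Gag in the medium can rise while pelleted Gag vanishes, probably because soluble protein leaves the cells. One antibody counts two forms, so its total can't stand for either.

Now for my own job.

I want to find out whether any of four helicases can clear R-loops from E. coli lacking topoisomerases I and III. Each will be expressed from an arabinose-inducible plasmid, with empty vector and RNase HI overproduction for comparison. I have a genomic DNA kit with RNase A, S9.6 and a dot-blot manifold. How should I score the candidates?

I would also be asking one antibody about a mixture, and any second ligand will pad the number. Hybrids are my particles. My loose Gag is double-stranded RNA, which S9.6 binds and the kit can leave intact. Every spot could overstate hybrid, and a helicase that merely reduced that RNA would look like a hit.

My case is harder to notice, though. The Gag total moves the wrong way, whereas this RNA can move just as I'd hope: high in the mutant, lower with RNase HI. Resembling my positive control therefore won't show that a candidate clears hybrids.

I'll separate the forms enzymatically. Every sample, controls included, gets two 300 ng aliquots with about 2 units of RNase III, and one also gets RNase H. After three hours at 37°C, I'll phenol/chloroform-extract, precipitate and spot half of each. A helicase scores only if it shrinks the difference between its two spots, relative to empty vector.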